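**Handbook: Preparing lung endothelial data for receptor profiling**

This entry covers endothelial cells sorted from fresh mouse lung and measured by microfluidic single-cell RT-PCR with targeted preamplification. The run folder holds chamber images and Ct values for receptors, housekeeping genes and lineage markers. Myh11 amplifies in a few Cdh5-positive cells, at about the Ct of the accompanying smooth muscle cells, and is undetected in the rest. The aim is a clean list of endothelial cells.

1. Use ordinary presence-based exclusion for Myh11. A graded cutoff is needed when nearly all candidates carry a weak signal, as can happen in aortic endothelium, because exclusion then removes the population of interest. Here most candidates have no signal, so that danger is absent.
2. Keep chambers that show one cell and express both Gapdh and Hprt. This removes empty sites, visible doublets and poor lysates, in which a missing marker would mean little.
3. Select Cdh5-positive cells and drop those with detectable Myh11 or Ptprc. Sorting lets some other cells through, and Myh11 at muscle strength in a small minority points to contaminants or hidden doublets.
4. Check that the remaining cells generally express Gpr116 and Eltd1. These genes played no part in selection, so they give separate support for the endothelial label.
5. Record how many cells each marker removed, then begin receptor profiling. Most sorted cells should pass, and the tally will reveal a failed assay or a poor sort before it affects the results.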